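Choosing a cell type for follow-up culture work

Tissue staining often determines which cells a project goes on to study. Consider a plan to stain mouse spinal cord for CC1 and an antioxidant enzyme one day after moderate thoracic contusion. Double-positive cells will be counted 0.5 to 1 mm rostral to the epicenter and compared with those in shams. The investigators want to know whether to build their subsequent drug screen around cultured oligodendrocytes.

The choice depends on which cells really contain the enzyme. At this time and position, grey matter neurons give a signal with CC1 staining. An enzyme present in neurons can therefore seem to have been induced in oligodendrocytes. Sham sections offer no warning, since the neuronal signal arises after injury. Establish identity as follows.

1. Outline grey and white matter and analyse each separately. This matters most, because pooling mixes interpretable cells with doubtful ones.

2. In white matter, where neuronal cell bodies are scarce, score with CC1 and include a no-primary control on injured tissue. Confining claims to this region is an existing practice, although it has not been weighed against alternatives and says nothing about grey matter.

3. To assess grey matter, co-stain injured and sham sections with CC1 and a non-mouse antibody to NeuN. Recognise neurons by their large bodies and pale nuclei as well, because injury can reduce NeuN.

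4. On adjacent sections, omit CC1 alone, retaining the same secondaries and exposure. CC1 is sufficient by itself only if neurons are negative, small glia stain distinctly and omission leaves its channel empty.

5. Where neurons are positive, require nuclear SOX10 together with CC1, again with an antibody raised outside the mouse. This takes another channel, but is expected to exclude neurons regardless of why they stain.

6. If signal remains without CC1, describe SOX10-positive cells only as oligodendrocyte lineage, since precursors also express SOX10. Exclude autofluorescence, try blocking mouse IgG, and repeat the check.

Build the screen around oligodendrocytes if the enzyme rises in controlled white matter staining or in independently confirmed grey matter oligodendrocytes. If the rise is confined to grey matter cells identified by CC1 alone, record them as unresolved and possibly neuronal, and identify them before choosing a culture.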